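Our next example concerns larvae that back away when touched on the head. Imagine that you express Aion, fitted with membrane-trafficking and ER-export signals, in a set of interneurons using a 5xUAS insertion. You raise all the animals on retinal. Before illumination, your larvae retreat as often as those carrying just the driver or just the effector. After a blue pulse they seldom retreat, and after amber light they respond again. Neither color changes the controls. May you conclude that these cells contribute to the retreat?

Yes, you may. Remember when such an experiment misleads us. Too much of this modified channel, as you can get with 20xUAS, may disturb behavior before anyone switches on the lamp. You then measure inhibition against an animal that is already impaired. But look at where our larvae began. They responded just like both genetic controls, and they carry 5xUAS, the recommended starting level for this protein. There is nothing to correct here. Report the drop after opening as the effect of silencing, and show the recovery and the controls beside it.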